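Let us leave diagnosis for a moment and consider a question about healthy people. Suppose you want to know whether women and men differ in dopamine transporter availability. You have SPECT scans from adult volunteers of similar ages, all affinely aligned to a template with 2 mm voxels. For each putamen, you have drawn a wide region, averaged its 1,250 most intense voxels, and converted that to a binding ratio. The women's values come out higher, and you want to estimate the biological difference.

Think about how those numbers were made. The software expanded each head to a common size, multiplying all its volumes by the affine determinant, which we call DET. But a smaller head does not contain a proportionally smaller striatum. The scaling exponent is only about 0.4, so after alignment, striatal volume goes as DET to the power 0.6.

Women have smaller heads on average, so their aligned striata are larger, and your 1,250 voxels represent a more select, hotter fraction. Geometry alone can give you a sex difference.

So go back to each native-to-template matrix, in millimeters, and take the absolute determinant of its linear part. Make sure small heads get the big values. Now select **round(1250 × DET^0.6)** of the most intense voxels per side, average them, divide by reference uptake, and subtract one. Only then compare your groups.

Be cautious about what remains. That exponent describes the whole striatum in older adults and may undercorrect the putamen. Plot binding against DET within each sex before you attribute the leftover gap to biology.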